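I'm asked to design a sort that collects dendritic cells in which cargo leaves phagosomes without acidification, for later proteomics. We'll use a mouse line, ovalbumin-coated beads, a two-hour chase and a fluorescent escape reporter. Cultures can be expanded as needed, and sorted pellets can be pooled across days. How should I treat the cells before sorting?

Everyone will ask about getting enough protein, but expanding and pooling takes care of that.

The harder matter is that my population is defined by something not happening. If I only suppress that activity, anything responsive to a trace of it will slip into the collection. I'm reminded of plasmids for benzoate uptake and activation that E. coli won't tolerate even uninduced, probably because slight expression gradually drains its small coenzyme A reserve.

Adding bafilomycin A1 and collecting the positives would be like trusting that uninduced promoter. Cells responding to a small pH drop could fill my gate, and we'd spend the proteomics budget describing an "acid-independent" population that was nothing of the kind.

Escape under bafilomycin shows at most that strong acidification isn't needed. At 0.5 µM it can leave residual acidity in a dendritic line, the likely reason that escape can continue when ammonium chloride would end it. Since other labs get mixed results, a pilot comes first. I'll follow pHrodo beads for the full two hours, comparing drug-treated cells with both vehicle and their own initial signal. Alongside, I'll test escape with just enough ammonium chloride, never washed out, to keep that signal from rising. If positives persist under both treatments, I'll sort from the verified neutral condition. If the base removes them, its trafficking effects leave the reason uncertain, and I'll call the population only "bafilomycin-resistant".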